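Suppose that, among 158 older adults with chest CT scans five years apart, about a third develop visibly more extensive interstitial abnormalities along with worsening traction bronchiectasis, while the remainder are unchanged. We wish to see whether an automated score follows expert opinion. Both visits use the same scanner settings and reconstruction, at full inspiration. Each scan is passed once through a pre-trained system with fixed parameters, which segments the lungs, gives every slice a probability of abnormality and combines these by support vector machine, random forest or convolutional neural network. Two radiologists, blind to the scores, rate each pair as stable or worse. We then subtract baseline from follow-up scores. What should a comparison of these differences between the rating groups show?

Each difference reflects change in the lungs plus measurement variation. Could the software add variation by scoring the same scan differently on each run? That would require randomness during prediction, whereas the randomness in these methods belongs to training. With parameters fixed, all three return the same score for the same input, apart from negligible rounding, so one pass is enough. Matched acquisition and full inspiration also limit technical differences between visits.

In the roughly 53 people who progress, more extensive disease should raise the probability of abnormality in more slices, and hence the combined score. The radiologists will see the same spread, along with the worsening traction bronchiectasis, and rate those pairs worse. The other 105 or so should have differences scattered near zero.

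The comparison, for example by a rank-sum test, should therefore show larger score increases in pairs rated worse than in those rated stable. Some individuals will overlap, and the methods may separate the groups unequally, but the automated score should follow expert opinion.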